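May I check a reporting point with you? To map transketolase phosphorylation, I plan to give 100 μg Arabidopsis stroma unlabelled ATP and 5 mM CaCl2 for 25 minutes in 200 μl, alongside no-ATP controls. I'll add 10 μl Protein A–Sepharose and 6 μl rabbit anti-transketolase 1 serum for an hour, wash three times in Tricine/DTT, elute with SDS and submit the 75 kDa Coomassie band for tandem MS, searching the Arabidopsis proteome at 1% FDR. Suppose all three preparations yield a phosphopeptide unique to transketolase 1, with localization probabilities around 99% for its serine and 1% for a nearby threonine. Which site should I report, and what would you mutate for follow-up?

Let's consider what else could reach that band. Sepharose and serum can carry down unrelated stromal proteins, but we are identifying a peptide by its sequence. Even if transketolase 1 itself stuck nonspecifically, its unique phosphopeptide would still belong to it, with the phosphate in the same place.

The DTT washes could loosen antibody disulfides and cost us yield, and incompletely reduced rabbit IgG can run near 75 kDa, as can serum transferrin. These add background spectra, but they are very unlikely to mimic the same well-localized plant phosphopeptide three times.

Serum could also bring phosphatases or traces of kinase. Phosphatases would only weaken our signal, and a trace serum kinase is a far less likely source than the stroma we deliberately incubated with ATP.

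We should therefore report the serine, giving its roughly 99% localization probability and an annotated spectrum showing the ions that distinguish it from the threonine. We should state whether numbering includes the transit peptide, and use the no-ATP controls to say whether the phosphate was already present or gained in vitro. For follow-up, we would mutate that serine to alanine and test for loss of labelling, adding aspartate as a tentative phosphomimic for activity assays. The threonine needs attention only if substantial labelling persists.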